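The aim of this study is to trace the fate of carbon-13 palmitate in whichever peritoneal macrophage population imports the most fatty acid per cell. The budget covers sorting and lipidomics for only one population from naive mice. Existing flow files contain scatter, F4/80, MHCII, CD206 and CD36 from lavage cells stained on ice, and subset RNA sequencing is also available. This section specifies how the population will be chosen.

The customary choice would be the large, CD36-bright residents, but that would probably commit the budget to the weaker importer. Dimmer MHCII+CD206+ cells take up more BODIPY C16, and cold staining misses the surface CD36 that MHCII-high cells gain within 20 minutes of warming.

We will therefore nominate MHCII+CD206+ cells, checking for their expected higher intracellular CPT1A, mitochondrial potential and Cd36/Pparg expression. Before sorting begins, fresh cells will receive 5 µM BODIPY C16 with 0.5 mM BSA for 20 minutes at 37 °C. Uptake differences within each mouse will decide the selection.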